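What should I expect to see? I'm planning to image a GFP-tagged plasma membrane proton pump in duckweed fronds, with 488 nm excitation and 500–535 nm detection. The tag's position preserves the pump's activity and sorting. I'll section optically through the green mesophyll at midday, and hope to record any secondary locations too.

Mistargeting by the tag is the obvious concern, but you say that sorting is preserved.

You will, however, be reading light from coloured material, whose own contribution is indistinguishable from the target's within a shared channel. Bacterial growth in wood hydrolysate can read low for this reason, as the medium's fading offsets rising cloudiness. Your background would add instead, so expect labelled cell outlines and possibly chloroplast rings suggesting a second home for the pump.

Chloroplast autofluorescence can produce such green rings in other leaf cells, even with chlorophyll's peak far off in the red. Whether duckweed does so needs checking. View wild-type fronds at the same settings, then measure lifetimes. A GFP ring should match the plasma membrane, around 2–3 ns, while background should resemble the usually shorter-lived chloroplast interior. Record no envelope location unless lifetime or spectral measurements show GFP there.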